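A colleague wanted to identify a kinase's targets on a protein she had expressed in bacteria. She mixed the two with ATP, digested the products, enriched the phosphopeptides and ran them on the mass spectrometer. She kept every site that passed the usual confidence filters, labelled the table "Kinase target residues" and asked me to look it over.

So far, her table shows only that these sites were detected. Bacterially expressed substrate can yield confident phosphosites without added kinase, sometimes as much as half the list. She should incubate the same batch with ATP, with and without kinase, at least in triplicate, keeping digestion, enrichment and measurement identical. Replication matters because background appears sporadically and often slips past a single control. Only sites that rise reproducibly above those controls deserve her heading. Findings vary between laboratories, so she needs to see what her own preparation does.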